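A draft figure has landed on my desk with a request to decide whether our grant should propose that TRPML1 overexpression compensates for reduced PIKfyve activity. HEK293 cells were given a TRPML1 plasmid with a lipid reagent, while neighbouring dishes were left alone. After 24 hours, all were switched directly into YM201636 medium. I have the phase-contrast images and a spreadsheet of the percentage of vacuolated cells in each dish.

Counts like these arise from two things: how sensitive the cells are, and how much inhibitor remains dissolved around them. Here both could differ. A direct switch leaves traces of transfection reagent, which can precipitate YM201636 in just the TRPML1 dishes and imitate rescue. Since weak doses still make some vacuoles, the images cannot exclude partial loss.

Before we build an aim on this, I will request fresh dishes, adding empty-vector and reagent-only controls. Each gets three or more gentle washes with roughly 2 mL of warm complete medium, whether transfected or not. Only then does it get vehicle or drug, made up in unused medium.

The warning comes from bench experience, and I do not know whether our reagent is affected. I will therefore search for crystals just after addition and at the endpoint, using transfected vehicle dishes for comparison. Crystals, or reagent-only cells responding less than untransfected cells, would mean washing further at the same dose. I will back the aim if delivery looks sound and TRPML1 cells vacuolate less than empty-vector cells.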